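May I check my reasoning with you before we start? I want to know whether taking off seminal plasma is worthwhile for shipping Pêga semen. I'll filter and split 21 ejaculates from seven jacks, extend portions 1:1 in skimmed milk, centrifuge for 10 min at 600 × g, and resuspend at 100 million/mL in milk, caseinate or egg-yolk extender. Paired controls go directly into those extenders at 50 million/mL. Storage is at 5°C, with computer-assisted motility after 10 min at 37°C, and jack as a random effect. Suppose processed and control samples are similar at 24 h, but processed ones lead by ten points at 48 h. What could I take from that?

Your split ejaculates cancel differences between jacks and collections, but the arms still differ in storage concentration and centrifugation as well as seminal plasma. For concentration to explain the lead, sperm would have to survive appreciably better at 100 than at 50 million/mL. Crowding generally means less substrate and more waste per cell, and 50 million/mL is well above the range where excessive dilution harms sperm. That difference is therefore more likely to shrink your advantage than to create it.

Concentration also affects the measurement, since collisions can confuse tracking and make immotile cells appear to move. This error need not be identical on both days, but a bias large enough to produce ten points at 48 h should already be noticeable at 24 h. Diluting aliquots to a common concentration, roughly 25 to 30 million/mL in their own extender before warming, removes the concern.

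Centrifugation could also select better sperm if poor ones were discarded with the supernatant. However, a simple spin at 600 × g pellets live and dead cells with little selection, and substantial enrichment should give an early lead too. A gap that emerges late fits cumulative harm from seminal plasma better.

You could reasonably conclude that centrifuging and resuspending preserves Pêga sperm motility better through 48 h at 5°C, most likely because it removes most of the seminal plasma. On motility grounds, processing would be worthwhile for two-day shipments, with no evident benefit for use within 24 h. Check that the lead holds in each extender before recommending it for all three, and weigh it against sperm lost in the supernatant by calculating motile sperm delivered per ejaculate. Whether it also improves pregnancy rates would need insemination data.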